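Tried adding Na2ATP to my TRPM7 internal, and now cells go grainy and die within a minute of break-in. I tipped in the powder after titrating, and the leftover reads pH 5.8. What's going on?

Your internal is too acidic, and that is almost certainly what's killing the cells. Disodium ATP still carries acidic protons, and a few millimolar can overwhelm the usual 10 mM HEPES. At pH 5.8 you acidify the cytoplasm within seconds of break-in, and EGTA also loses most of its grip on calcium, so any calcium in the solution is largely released.

I'd discard that batch and remake it:

- Dissolve everything else in about 90% of the final volume and bring it near pH 7.
- Add the ATP, usually 2 to 4 mM, and only then titrate to pH 7.2 with CsOH, or KOH for a potassium internal.
- Make up to volume and check osmolarity, aiming for about 10 mOsm below the bath, since both the ATP and the extra base add to it.
- Filter, freeze single-use aliquots at -20 °C or below, and keep the day's aliquot on ice.

To confirm, patch a few cells with your old ATP-free internal and a few with the corrected one. If only the ATP solution still kills them, check its pH after thawing, its osmolarity and your weighing calculation, then try fresh ATP. If both do, look at the cells and bath.

Once the cells survive, expect the current size to depend on magnesium. Na2ATP chelates it, so adding ATP alone lowers free magnesium and can enlarge TRPM7 current, while the MgATP formed is itself inhibitory. Use MaxChelator to set the free level you want, and remember that each millimolar of Na2ATP brings 2 mM sodium. If you just want maximal TRPM7 current, an internal without magnesium or ATP works well.

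For next time, make a 100 mM ATP stock, neutralise it to about pH 7.2 and freeze it in small aliquots. You can then add it on the day with very little pH shift.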